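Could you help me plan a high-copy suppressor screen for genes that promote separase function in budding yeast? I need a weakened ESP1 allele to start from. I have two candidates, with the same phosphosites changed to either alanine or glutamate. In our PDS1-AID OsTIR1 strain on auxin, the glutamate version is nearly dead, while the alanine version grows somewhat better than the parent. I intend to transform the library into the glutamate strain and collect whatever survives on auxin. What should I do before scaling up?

First establish why those cells are dying, because your screen may select separase inhibitors. A degron can leave enough securin to activate separase but too little to restrain it. That explanation is unproven, but your glutamate allele could well be the hyperactive one. A pds1Δ cross cannot decide, since either class can aggravate the deletion.

1. Measure the securin remaining in auxin across a synchronous cycle.
2. Spot the parent and both mutants at 25°C with and without 500 µM indole-3-acetic acid. Adjust the dose until the parent grows weakly but visibly.
3. Run the decisive control by giving the parent centromeric wild-type ESP1 or empty vector. If ESP1 hurts, sicker means more active and healthier means less active. If it rescues, drop that rule. If nothing changes, you have no calibration. Rescue by a poorly cleaved cohesin subunit lacking its Polo sites would corroborate excess activity.
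4. Add each allele alongside wild-type ESP1, on plasmids and in heterozygous diploids homozygous for the degron. Expect harm to increase from weak to wild-type to hyperactive. Either mutant can be semi-dominant, so dominance alone does not show gain of function.
5. Add auxin 30 minutes before G1 release and image spindle poles every minute. Call elongation premature if spindles pass 2 µm within 10 minutes of pole separation and 2.5 µm within 15. Where these disagree, look for a metaphase plateau. Hyperactivity should make premature elongation more frequent.
6. Measure Smc3-GFP between poles under 2 µm apart. Expect about 1.5 times nuclear background normally, less after depletion, and less again with hyperactivity. Bulk cohesin cleavage and arm separation can miss this difference.

If the glutamate allele proves hyperactive, screen for activators in a securin-intact, temperature-sensitive esp1 strain that wild-type ESP1 rescues. The degron readout rests on phosphosite alleles in one background at 25°C, so repeat step 3 whenever conditions change.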